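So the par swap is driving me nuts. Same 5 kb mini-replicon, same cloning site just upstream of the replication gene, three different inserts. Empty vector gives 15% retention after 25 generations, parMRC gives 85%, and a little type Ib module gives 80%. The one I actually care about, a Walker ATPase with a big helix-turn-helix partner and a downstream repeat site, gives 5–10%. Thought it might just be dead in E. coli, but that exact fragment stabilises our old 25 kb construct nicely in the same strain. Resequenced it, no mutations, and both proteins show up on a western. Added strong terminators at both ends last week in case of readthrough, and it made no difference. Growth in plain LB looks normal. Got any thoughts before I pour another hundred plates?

My bet is silencing of your replication gene. That sounds like a type Ia system, whose ParB can spread for kilobases from its site, straight past terminators. Your 25 kb construct probably keeps it far enough away.

I'd use bound LacI as a roadblock. Flank the whole cassette, including the repeat site, with one symmetric, high-affinity lac operator per side, leaving the origin, rep and marker outside. Put lacIq on the backbone too, since the host's LacI is unlikely to be enough, and omit IPTG, which releases it. This may not stop every ParB, so compare cassette and empty vector, each with and without lacIq. Stabilisation only with lacIq would suggest that spreading was masking partition.

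Before pouring plates, delete just the repeat site and compare copy number with the intact construct and empty vector, by qPCR or minipreps from equal cell numbers grown under selection. Low copy number rescued by the deletion would support silencing. If it stays low, suspect excess Par protein and reduce expression.

If the roadblocks fail, compare all three in the 25 kb backbone. Flipping the cassette or adding neutral DNA (5 kb or more between the site and rep in both directions, with a matched empty control) may also help, though ParB's reach makes distance an uncertain fix.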